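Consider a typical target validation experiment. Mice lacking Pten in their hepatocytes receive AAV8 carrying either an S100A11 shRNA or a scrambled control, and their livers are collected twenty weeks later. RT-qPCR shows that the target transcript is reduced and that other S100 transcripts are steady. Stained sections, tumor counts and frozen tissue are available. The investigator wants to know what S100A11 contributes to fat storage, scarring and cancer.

Steady transcripts do not establish specificity. Sustained S100A11 knockdown in liver can partly deplete S100A10 protein, a loss that both qPCR and brief cell culture tests can miss.

Measure both proteins by western blot with paralog-specific antibodies, alongside both mRNAs, in the same treated and control livers. Divide each normalized value by the control mean. Low S100A10 protein with preserved mRNA suggests post-transcriptional loss.

Such loss changes the interpretation. Lowering S100A10 can reduce fibrosis and promote tumors in fatty liver, so it may inflate an antifibrotic benefit and conceal tumor protection. Laboratories disagree on whether it reduces or worsens steatosis. If the protein falls, establish that direction in your model with an S100A10-only knockdown group, ideally depleted to the same degree. Do not subtract its effect, because the contributions need not be additive. Test attribution by restoring S100A10 and trying a second shRNA.

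Evidence for this coupling is narrow, so check whether it holds in your animals. Until S100A10 is shown to be preserved or is restored, attribute outcomes to the knockdown treatment.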